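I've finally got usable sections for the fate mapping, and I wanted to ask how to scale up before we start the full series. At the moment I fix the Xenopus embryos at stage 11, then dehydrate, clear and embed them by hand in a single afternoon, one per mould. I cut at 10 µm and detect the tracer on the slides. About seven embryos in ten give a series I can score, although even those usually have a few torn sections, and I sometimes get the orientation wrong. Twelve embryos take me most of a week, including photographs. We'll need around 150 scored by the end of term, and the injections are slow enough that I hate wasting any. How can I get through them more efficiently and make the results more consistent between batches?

I'd process in batches and embed several embryos per block, but sort out the tearing first. At seven in ten, you need about 215 embryos, or roughly 18 weeks at your present pace.

Fix each batch identically, for example for two hours in MEMFA, staging by the blastopore. Then bank them in methanol at -20°C, provided your tracer is fixable. Process 20 to 30 together in mesh baskets on a written, timed schedule. Your single afternoon may be too rushed. Although long clearing makes many tissues brittle, yolky gastrulae can cut better after overnight xylene, possibly because dense yolk is slow to give up the alcohol that keeps wax out. Start with 24 hours in 70% ethanol, an hour each in absolute ethanol and isopropanol, 12 to 16 hours in xylene at room temperature and an hour in wax at 65°C. The gain is uncertain, so try this on uninjected siblings first, clearing half for your usual time and comparing intact sections per embryo. Biotin-dextran survives this schedule, but check any other tracer. If the centres are soft or fall out, lengthen dehydration and infiltration before shortening the clearing or trying Histo-Clear. Soaking the faced block briefly on wet ice also helps.

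For orientation, line up four to six embryos in 2% low-melting agarose under the dissecting scope before dehydration, with their centres level and dorsal lips facing the same way. Cut one corner as a landmark and process the slab whole, allowing about twice as long in the absolute alcohols and wax. Try a spare slab first, since extra time in hot wax can harden yolk. A little eosin in the alcohol makes everything easier to see in wax.

Screen out failed injections before embedding if the tracer is fluorescent. Stain slides in racks with a fixed development time and a known positive in each run, and mix experimental groups across batches. Photography may then become the bottleneck, so use a slide scanner if available, or score at the microscope and photograph at fixed intervals.

If you only need to know which region the clone occupies, whole-mount detection in bisected embryos could replace most of the sectioning. Compare the two methods on ten embryos, and keep paraffin wherever you need cellular detail.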